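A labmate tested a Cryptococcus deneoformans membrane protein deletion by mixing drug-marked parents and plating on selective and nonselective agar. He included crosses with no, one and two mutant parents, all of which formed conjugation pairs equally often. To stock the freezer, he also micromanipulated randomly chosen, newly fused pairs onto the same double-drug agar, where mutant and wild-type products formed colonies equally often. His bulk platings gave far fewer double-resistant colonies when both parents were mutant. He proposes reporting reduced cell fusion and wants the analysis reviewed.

His interpretation is sound. Counts of this kind mislead when a mutation changes the chance that a fusion product becomes a colony. That can happen when nuclear fusion is blocked in a species that normally completes it early. Loss of KAR5 in C. deneoformans is the familiar example, with colony numbers falling severalfold although the cells merge normally.

Here, the products picked for the freezer settle that question. They were chosen before outgrowth and placed on the same selective medium, and the mutant products grew as reliably as the controls. Pair formation was also unchanged. The shortage of colonies can therefore be read as a shortage of fusion events, and he can finish with the standard calculation.

1. Select countable plates from each cross. Divide each count by the volume plated and multiply by the dilution factor to get colony-forming units per milliliter.

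2. Divide the double-resistant concentration by the concentration on nonselective agar. This allows for differences in how many viable cells were collected from each mating patch.

3. Divide each mutant frequency by that of the wild-type cross run alongside it. In this experiment, the result serves as relative fusion efficiency without any adjustment for outgrowth.

4. Present the one-mutant and two-mutant crosses separately, since their comparison shows whether a functional gene in one partner is enough.

5. Calculate the ratio for each independent mating and report the variation. Duplicate plates from one suspension should be averaged, because they represent a single mating.

The report should state that the deletion reduces cell fusion when both parents carry it, in this background and under these mating conditions. One sentence should mention that isolated products grew equally well, because that supports his use of the counts. He does not need to build fluorescent strains or add another assay to make this claim.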